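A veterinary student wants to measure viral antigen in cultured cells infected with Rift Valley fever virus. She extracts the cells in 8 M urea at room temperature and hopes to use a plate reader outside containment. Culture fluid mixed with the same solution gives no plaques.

Does her result show that the extracts are safe?

No. Neither killing free virus nor denaturing strongly guarantees success on cells. Hantavirus in monolayers can withstand urea or unheated SDS.

Should she simply switch to NP-40?

No. Its apparent success with hantaviruses may not carry over to other families.

What would justify removal?

She should treat infected cells at maximum load and minimum volume, remove the urea, culture the material for at least 7–9 days, and assay for virus. Release requires uniformly negative replicates, growth in saline-treated and spiked-lysate controls, and biosafety approval.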